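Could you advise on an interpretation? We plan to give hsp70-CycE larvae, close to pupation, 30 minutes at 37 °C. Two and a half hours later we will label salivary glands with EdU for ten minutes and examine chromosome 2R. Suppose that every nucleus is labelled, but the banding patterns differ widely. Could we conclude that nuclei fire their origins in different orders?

You are pairing a strong stimulus with a late readout. Past its optimum, a stimulus can slow the response it is meant to drive, and an endpoint will conceal this if everything gets there eventually. When lysine hydrochloride is used to quench a cross-linker, for instance, a large excess forms the coloured product more slowly, probably because of added salt. By the next day, the high doses all look alike.

Your shock is the large dose, and complete labelling is the final colour. It shows that every nucleus started, but says nothing about when. Nuclei following an identical programme from different starting times would also show different bands, so you would overestimate the variation in firing order.

That is what to expect after 37 °C, which delays and staggers entry, probably through uneven recovery from a block on transcription. Change to 30 minutes at 35 °C, where entry takes about 20 minutes overall. Keep your nearly pupating larvae, since their natural S phases are largely finished, and dissect at 70, 80 and 90 minutes after the pulse. Confirm that early patterns predominate, then compare origins only between nuclei at matching stages.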